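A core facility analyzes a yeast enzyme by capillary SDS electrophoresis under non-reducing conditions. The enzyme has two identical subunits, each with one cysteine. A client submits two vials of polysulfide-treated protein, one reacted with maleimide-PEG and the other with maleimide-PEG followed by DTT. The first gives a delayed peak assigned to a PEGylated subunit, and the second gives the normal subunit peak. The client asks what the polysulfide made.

**What do these traces support?** They indicate added sulfur, because DTT would not release PEG attached to an ordinary thiol.

**Does the missing dimer peak exclude crosslinking?** No. Tagging can split sulfur-bridged subunits before injection, turning even a wholly dimeric sample into PEGylated monomers. Evidence for this is limited, so test this enzyme directly.

**Which additional injection reveals the earlier form?** Run treated protein without tag, reductant or boiling. Using migration-time-corrected areas, calculate dimer/(dimer + monomer). A value near zero supports a persulfide or longer chain, while a value near one means the subunits were crosslinked.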